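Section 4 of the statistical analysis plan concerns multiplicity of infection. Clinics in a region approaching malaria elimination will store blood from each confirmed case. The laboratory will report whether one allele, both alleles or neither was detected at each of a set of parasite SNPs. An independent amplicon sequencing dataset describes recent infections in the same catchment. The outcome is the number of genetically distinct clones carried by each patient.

The upper limit in THE REAL McCOIL's categorical model, maxCOI, will equal the highest multiplicity credibly shown by the amplicon data, with M0 initialized no higher. Leaving ample headroom can give very large estimates to single-clone infections lacking any heterozygosity, notably those rich in failed or minor-allele calls. A realistic limit reduces this error.

Because that evidence is simulated, sensitivity runs will vary both settings. We will distrust homozygous samples whose estimates climb with the limit, and relax it only where samples at the limit are heterozygous enough to justify more clones.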